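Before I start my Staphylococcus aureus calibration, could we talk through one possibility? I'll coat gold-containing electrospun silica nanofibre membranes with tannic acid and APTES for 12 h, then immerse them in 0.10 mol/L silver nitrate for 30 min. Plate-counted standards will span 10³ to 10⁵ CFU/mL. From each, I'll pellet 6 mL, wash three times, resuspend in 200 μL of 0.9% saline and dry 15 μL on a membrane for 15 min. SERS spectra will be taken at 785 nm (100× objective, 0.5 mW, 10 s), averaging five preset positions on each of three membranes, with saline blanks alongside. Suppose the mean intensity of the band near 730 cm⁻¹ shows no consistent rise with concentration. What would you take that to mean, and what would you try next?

That 100× objective catches my eye, because it samples a spot only a micrometre or two across, about one coccus. How often would you hit one? Even with perfect recovery, your 15 μL holds about 450 CFU at the bottom standard and 45,000 at the top. Spread over roughly 10 to 20 mm², that gives each position around a 1% chance at best, perhaps a few percent allowing for clusters. So all fifteen positions could easily miss, while one lucky hit beside a silver hot spot would dominate the mean. Released purines, which contribute to the 730 band, might spread further, but I wouldn't rely on that after three washes.

I'd read a flat or erratic curve as probable undersampling, which says little about whether the substrate works. First I'd try a dense suspension, around 10⁸ CFU/mL, to confirm the band appears above the saline blank. Then I'd confine the deposit to a much smaller area, use a wider laser spot, and map hundreds to thousands of positions, plotting the fraction above the blank threshold against concentration.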